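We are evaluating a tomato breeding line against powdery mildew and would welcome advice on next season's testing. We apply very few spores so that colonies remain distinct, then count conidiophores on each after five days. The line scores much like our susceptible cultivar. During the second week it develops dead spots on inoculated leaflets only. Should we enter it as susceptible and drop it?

Keep it until you have measured sporulation after the spots form. They remove the living tissue mildew requires, and a heavier spore load may bring them on sooner and more extensively. Your test could miss that resistance entirely.

Start with about 100 conidia/mm² and a day-seven harvest. Those figures have a narrow basis in Arabidopsis, so pilot them in tomato and set the harvest about three days after spotting begins.

Inoculate the line and cultivar together, confirm the dose on agar-coated coverslips, and leave some plants uninoculated. Sample matching leaflets from ten or more plants of each, then clear and stain them with trypan blue. Tally mature conidiophores in five random fields of about 0.16 mm² per leaflet, accepting necrotic and empty ones. As colonies will run together, divide by the total area viewed to get one value per plant.

Retain your sparse test for comparison and repeat the whole inoculation. A consistent reduction in the late count would justify keeping the line, although it would not show whether dose or timing exposed the difference.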